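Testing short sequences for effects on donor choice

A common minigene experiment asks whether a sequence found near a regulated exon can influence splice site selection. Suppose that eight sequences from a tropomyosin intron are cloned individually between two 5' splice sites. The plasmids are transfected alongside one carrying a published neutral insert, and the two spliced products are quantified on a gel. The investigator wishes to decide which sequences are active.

A single reference cannot settle this question. An insert free of exonic enhancers and silencers may still contain an intronic element, and these usually suppress the intron-proximal site in such reporters. A candidate that matches the reference may thus be an equally strong suppressor.

A sound baseline requires six to nine unrelated controls of matching length. Screen each, with its junctions, against exonic motifs and all members of conserved intronic motif families. Because some active sequences escape screening, transfect every control in triplicate and compare their distal use, calculated as distal / (distal + proximal). Reclassify a control only if it contains a motif and shifts as that motif predicts. Report these decisions and show unexplained outliers.

Next, test candidates against the mean of the remaining controls, for example by t test at p below 0.01, and judge effects against the variation among control sequences. The most secure calls also hold against the most suppressive control retained.

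How often controls are active is poorly established, and their effects vary with context, so each reporter needs its own measurements. Function in the native gene requires separate evidence.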